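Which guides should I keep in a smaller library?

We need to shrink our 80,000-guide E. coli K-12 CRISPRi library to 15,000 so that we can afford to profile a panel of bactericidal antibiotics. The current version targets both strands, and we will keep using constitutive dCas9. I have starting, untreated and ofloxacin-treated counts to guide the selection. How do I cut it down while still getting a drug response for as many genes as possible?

The usual shortcut is to retain only guides pairing with the coding strand, since they repress best, but that sacrifices genes whose strong knockdowns cannot stay in the pool. Ribosomal genes are the main casualties. Their template-strand guides provide tolerable partial repression that can still change survival.

Let your counts decide, treating each orientation separately. Calculate log2(untreated/starting) and log2(ofloxacin/untreated) from frequencies. Wherever at least two coding-strand guides have reproducible untreated counts, keep those. For essential genes without them, order several template-strand guides, preferring ones that remain abundant but show a modest baseline cost. Annotate them as weak alleles so that nobody later averages them with strong ones. Reserve separate space for non-targeting controls.

Before ordering, plot the template-strand drug responses by functional group against non-targeting or neutral intergenic guides. You should expect a shared shift toward tolerance among ribosomal genes, which is the signal the shortcut would delete. Flat guides may just repress too little. Evidence across species is thin, and slow growth can imitate protection, so check a few candidates by counting viable cells before and after treatment.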